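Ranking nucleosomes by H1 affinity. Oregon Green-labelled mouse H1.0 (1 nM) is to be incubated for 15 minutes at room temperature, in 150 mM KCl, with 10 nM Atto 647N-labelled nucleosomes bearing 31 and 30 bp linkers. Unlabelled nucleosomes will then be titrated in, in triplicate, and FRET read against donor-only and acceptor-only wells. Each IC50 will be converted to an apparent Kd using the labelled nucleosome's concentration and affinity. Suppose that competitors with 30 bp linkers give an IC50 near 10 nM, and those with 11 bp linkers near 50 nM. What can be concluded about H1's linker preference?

My signal comes from H1 sitting within a few nanometres of the acceptor, so a fall in FRET means that H1 has moved onto something unlabelled. With H1 scarce and tightly bound, I am measuring how it partitions between two nucleosome pools. If it had no linker preference, either competitor would halve the signal at about 10 nM, matching the labelled pool. The 30 bp result is therefore what self-competition should give, and the 50 nM result is the informative one.

Could slow exchange create that difference? H1 binds very tightly and gets a head start on the labelled nucleosomes. But if much of it stayed trapped there, an equal amount of nearly identical competitor would not halve the signal. The 10 nM value argues that redistribution is largely complete, which is plausible for a protein whose disordered tail can transfer directly between DNA segments.

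Could something else in the competitor stocks be responsible? Free DNA also captures H1 and lowers FRET. However, the 30 bp stock shows no excess potency, and free DNA in the 11 bp stock would tend to shrink the difference. To invent it, roughly four-fifths of that stock would have to be missing or inactive, which routine quantification and a native gel would reveal.

At half-competition, roughly 0.5 nM H1 occupies each pool, so the ratio of dissociation constants is about (50 − 0.5)/(10 − 0.5), or 5.2. I would conclude that H1.0 prefers nucleosomes with 30 bp linkers over those with 11 bp linkers by about fivefold under these conditions, roughly 1 kcal/mol. The IC50s are not themselves Kds, and the absolute apparent Kds inherit any error in the reference affinity, but that error largely cancels in the comparison. The result does not identify which H1 contacts supply the extra affinity.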